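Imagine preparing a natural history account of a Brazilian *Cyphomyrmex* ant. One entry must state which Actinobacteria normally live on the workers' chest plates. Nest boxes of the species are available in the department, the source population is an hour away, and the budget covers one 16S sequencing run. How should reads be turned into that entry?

Start with where the DNA comes from. For any bacterium:

whole-ant DNA = plate DNA + other cuticle DNA + gut and other internal DNA.

A total cannot reveal one term. Sequence similarity will not separate them either, since nearly identical *Pseudonocardia* inhabit guts in some Panamanian attines and plates in others. The body parts must be separated physically.

Next, consider the plate term:

captive plate community = wild members retained + members appearing only in captivity.

That last term is real in Panamanian ants, although its size in Brazil is an open question. Collecting in the field removes it.

The procedure follows. Preserve foragers and newly emerged workers at the nest, dissect plates and guts, and sequence them separately with blanks. Omit culturing, which does not reflect natural abundance.

Is this certain to find every surface associate? No. Sparse bacteria can escape detection, and plates say nothing about growth elsewhere on the body. Write the entry from the wild plates, and word negatives as "not detected on the plates."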